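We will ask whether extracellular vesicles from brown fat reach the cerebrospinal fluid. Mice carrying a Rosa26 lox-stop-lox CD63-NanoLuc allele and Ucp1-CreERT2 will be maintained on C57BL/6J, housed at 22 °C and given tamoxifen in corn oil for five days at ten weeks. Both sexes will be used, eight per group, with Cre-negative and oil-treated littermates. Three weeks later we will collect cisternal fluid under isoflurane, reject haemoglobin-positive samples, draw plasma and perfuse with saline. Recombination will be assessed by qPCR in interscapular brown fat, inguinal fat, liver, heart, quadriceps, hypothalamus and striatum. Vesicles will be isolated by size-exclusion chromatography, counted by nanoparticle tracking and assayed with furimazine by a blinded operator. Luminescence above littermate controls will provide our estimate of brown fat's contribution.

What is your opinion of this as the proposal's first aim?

Light in this assay identifies NanoLuc made by any recombined cell, so I am asking whether the cerebrospinal fluid could glow even if no brown fat vesicle ever reached it. Blood contamination is one route, and haemoglobin rejection reduces that risk, with paired plasma indicating how much a trace could matter. Free luciferase is another, but size-exclusion chromatography should remove most of it. Cre-negative and oil-treated littermates cover substrate background, stop-cassette leakage and tamoxifen-independent recombination.

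Those controls cannot reveal tamoxifen-induced recombination in the wrong tissue, because that signal would vanish in them exactly as a brown fat signal would. Ucp1 drivers are not guaranteed to be confined to fat. Sampling hypothalamus and striatum addresses some neural expression, but the panel omits the choroid plexus, which is a credible site of Ucp1-driven Cre activity. Its epithelium produces the fluid and releases vesicles directly into it. Even a small labelled population there could outweigh vesicles that must survive circulation and cross a barrier. Those local vesicles would elute in the right fractions, count normally and pass the haemoglobin screen. Clean qPCR from other brain regions would not exclude them.

Beige cells in inguinal fat could also contribute at 22 °C, but you already sample that depot. The small fluid volume limits sensitivity, although that would mainly weaken a negative result. The more serious danger is a convincing positive assigned to the wrong organ.

I would keep the question but revise the aim in two ways. First, check recombination and reporter transcripts in dissected choroid plexus, with ventricular lining and meninges, before committing the main cohort. Second, base the attribution on a cohort labelled locally, using adipocyte-restricted Cre virus injected into interscapular brown fat of reporter-only mice and confirming that those brain tissues remain unrecombined. I am moderately confident that local labelling will occur with your driver, and very confident that, as written, the aim risks mistaking it for transport from brown fat.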